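Many proteins stick to copies of themselves, and a computer program can do very well by betting on it. Such guesses come true far more often than guesses about two different proteins, and laboratory tests duly confirm them. The program can look like a gifted matchmaker while introducing almost no new couples.

Psychology has its own version. Volunteers choose between two options, and picking the less valuable one is recorded as exploration. Swap the rewards, and creatures of habit keep picking yesterday's winner, earning high marks for curiosity. Each score has a second way of going up, which has nothing to do with its advertised meaning. Brain imaging offers a chance to spot this in advance.

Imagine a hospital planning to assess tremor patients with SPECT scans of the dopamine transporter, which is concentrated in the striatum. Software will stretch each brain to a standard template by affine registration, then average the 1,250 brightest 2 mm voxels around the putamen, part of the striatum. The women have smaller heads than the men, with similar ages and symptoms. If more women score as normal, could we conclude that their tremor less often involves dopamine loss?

Before answering, ask whether the groups differ in something else that the calculation responds to. If so, the group with more of it can win without deserving to. A small head is this score's equivalent of the easy guess or the old habit. Stretching leaves its striatum too big, so the chosen voxels come from just the glowing centre. Women with real disease could be wrongly reassured.

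The protein guesses can be sorted into separate lists, but head size is continuous and needs a sliding correction. Striatal volume grows only as skull capacity to the power 0.4. After stretching, it is proportional to DET^0.6, where DET is the factor by which registration multiplies volume. The hospital should average round(1250 × DET^0.6) voxels per side and recalculate its normal limits. As some bias will remain, it should then check whether the difference holds between women and men with similar head sizes.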